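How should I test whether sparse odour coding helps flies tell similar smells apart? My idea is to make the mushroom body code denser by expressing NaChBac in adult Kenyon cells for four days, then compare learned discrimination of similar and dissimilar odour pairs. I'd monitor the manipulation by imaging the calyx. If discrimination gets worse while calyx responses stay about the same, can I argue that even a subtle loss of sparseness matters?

Start by measuring whether those cells fire more or less on the day you would test discrimination. Patch Kenyon cell bodies in vivo in whole-cell mode, using four-day NaChBac flies and controls that get the same induction but carry no channel. From about −60 mV, inject one-second pulses spanning −40 to +100 pA, 10 pA apart. Count only the brief, narrow spikes, which are small enough to need visual checking, and disregard slow plateaus.

Expect far fewer spikes. In these neurons, four days of adult expression suppresses firing and damages learning while leaving dendritic and axonal odour responses looking like controls. An unchanged calyx signal therefore doesn't imply a subtle manipulation, and poor discrimination wouldn't show that the code became denser.

Without electrophysiology, average somatic ΔF/F over several odours and every cell body, including nonresponders. That signal drops on your schedule. It also contains synaptic input and non-spiking calcium entry, so even an increase wouldn't prove extra spikes.

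Build the sparseness argument on a manipulation whose spike counts actually rise at your testing time.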